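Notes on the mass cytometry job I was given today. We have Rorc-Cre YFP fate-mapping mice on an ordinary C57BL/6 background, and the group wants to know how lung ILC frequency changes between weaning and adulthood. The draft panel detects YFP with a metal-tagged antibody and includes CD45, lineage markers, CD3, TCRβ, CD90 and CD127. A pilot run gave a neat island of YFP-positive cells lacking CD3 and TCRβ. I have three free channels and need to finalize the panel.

One free channel must go to CD5. These mice have αβ T cells, which carry YFP and vastly outnumber ILCs. Some lower CD3 and their receptor together, and switching to metal tags cannot reveal protein that has left the surface. My neat island could be half T cells or more. CD90 and CD127 won't help, since both cell types express them, but CD5 stays high on receptor-dim T cells.

I'll gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, YFP-positive events and keep only those lacking CD5. To place the boundary, I'll use a metal-minus-one control and each sample's own T cells. For every mouse, I'll measure the CD5-positive fraction, f, and multiply the apparent frequency by (1 − f). Using one value for all ages could create or hide a trend. The CD5 plots will go in the report.

The evidence behind this is limited, so I'll check it on a fluorescence sorter, comparing Trac and Trdc transcripts in both fractions against αβ T cells, γδ T cells and non-T cells.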